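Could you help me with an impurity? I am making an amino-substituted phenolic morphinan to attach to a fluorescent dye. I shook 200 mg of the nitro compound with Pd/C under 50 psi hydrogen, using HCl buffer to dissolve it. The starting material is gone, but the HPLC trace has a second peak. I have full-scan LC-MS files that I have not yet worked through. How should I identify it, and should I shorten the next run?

The usual approach is to assume over-reduction, search 2 Da above the amine and cut the reaction time, but that overlooks your buffer. HCl can supply chlorine, giving a monochlorinated amine even though Pd/C and hydrogen often remove aryl chlorine.

First, add 33.96 to your amine's calculated [M+H]⁺ and extract that ion in positive mode. Look for a coeluting partner two units higher at about one-third the intensity. The pair should normally elute apart from your product. Avoid negative mode for this check, because a chloride adduct of the desired amine mimics the pair. Then search for over-reduction (+2) and hydroxylamine (+16).

If the chlorinated amine is present, remove it before labeling, since it can also couple to your dye. For the next run, replace HCl with acetic acid and use the free base, because a hydrochloride salt brings chloride back.

The chlorine probably sits on the electron-rich phenol ring. Evidence for this side reaction is limited to one substrate, and its extent is unknown, so let your own spectra decide.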